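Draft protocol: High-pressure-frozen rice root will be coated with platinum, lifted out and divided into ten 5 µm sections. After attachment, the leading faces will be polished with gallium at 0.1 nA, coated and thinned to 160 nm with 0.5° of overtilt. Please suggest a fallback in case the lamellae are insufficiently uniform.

Comments: The polish reaches its target through a surface with nothing shielding it. Such a cut probably copies the entry surface's defects, and passes them on to any later coating. Here, dividing the block creates bare tops, so the face coat may have gaps that streak the lamellae and waste imaging area. Still lower current is unlikely to suffice. The fallback should protect the tops before polishing, and needs a trial because results between labs are inconsistent.

1. Cap the attached sections with organometallic platinum for about 20 seconds, with the grid perpendicular to the injector.
2. Turn it perpendicular to the beam and polish through the cap at 30 kV and 1 nA.
3. Inspect the faces, and recheck the cap if they are grooved.
4. Coat them for about 60 seconds at 10°.
5. Thin, and check by cryo-TEM for gap-free platinum and few streaks.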